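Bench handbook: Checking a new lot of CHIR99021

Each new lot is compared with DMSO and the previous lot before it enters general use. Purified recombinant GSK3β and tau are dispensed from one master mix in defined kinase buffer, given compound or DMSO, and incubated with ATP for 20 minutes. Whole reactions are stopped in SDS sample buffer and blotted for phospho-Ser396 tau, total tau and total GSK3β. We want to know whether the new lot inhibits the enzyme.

Require comparable total GSK3β across the reactions, and read inhibition from the usual phospho-tau/total tau ratio.

Matching GSK3β would be an unsafe requirement in living cells, such as SH-SY5Y given 10 µM for 24 hours. There, CHIR99021 can reduce the protein itself and so inflate the phospho-Ser9/total ratio. These tubes hold a fixed amount of purified enzyme with no machinery to make or remove it, so that concern does not apply.

1. Run replicate reactions with equal DMSO and ATP concentrations. The compound competes with ATP, so unequal ATP would change its apparent potency.

2. Include a reaction without ATP. This shows how much signal the phospho antibody gives on unphosphorylated tau.

3. Image within the linear range, because saturated bands conceal differences.

4. Check that total GSK3β and total tau agree across lanes within normal replicate variation. Repeat any mismatched reaction, since a weak band here points to a handling, loading or transfer fault, and missing enzyme could mimic inhibition.

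5. Calculate R = phospho-tau/total tau for each lane and subtract the no-ATP value. Every tube received the same amount of substrate, so total tau is a sound denominator.

6. Use the corrected values to calculate percent inhibition = 100 × (1 − R with compound/R with DMSO). This puts both lots on the same scale.

7. Accept the new lot if its inhibition clearly exceeds the variation among DMSO reactions and agrees with the previous lot. Include a concentration that gives partial inhibition, because an excess of compound can disguise a weak lot.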